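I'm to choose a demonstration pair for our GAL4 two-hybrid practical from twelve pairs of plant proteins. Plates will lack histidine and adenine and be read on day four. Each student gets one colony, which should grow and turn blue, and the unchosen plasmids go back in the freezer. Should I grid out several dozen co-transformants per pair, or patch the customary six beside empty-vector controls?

With six, I'd be letting a handful speak for a population whose members may differ. When a response belongs to a minority, a small sample often contains none of it. That could easily happen here: a real interaction can activate the reporters in only 5–20% of colonies, and at 10%, six colonies miss it about half the time. If I meant to say that any pair fails to bind, I'd need 50–100 colonies scored individually.

But what would a miss cost me? A pair that works in one colony out of ten would leave most of the class with blank plates, so I'd reject it even after detecting it. Nobody will draw conclusions from the rejects.

Six each, then. I'll take a pair that gives six blue, growing patches with clean controls.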